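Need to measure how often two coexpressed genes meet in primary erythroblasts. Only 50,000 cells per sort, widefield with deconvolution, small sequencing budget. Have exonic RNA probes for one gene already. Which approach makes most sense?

I'd use two-colour nascent RNA FISH with intronic probes and measure 3D distances between transcription sites. It gives a frequency in individual cells, suits your microscope and needs only a few thousand cells per sample. At your input and budget, 3C methods would give only a relative contact average.

Order 32 to 48 oligos of about 20 bases against each gene's introns, in well separated dyes such as Cy3 and Cy5 equivalents, since erythroblasts autofluoresce most in the green. Your exonic set can confirm one intronic set, but abundant mRNA may obscure transcription sites if you use it alone. For genes with tiny introns, such as globins, you may need amplified detection or DNA FISH.

- Settle 10,000 to 20,000 cells in a small drop on poly-L-lysine coverslips for 15 to 20 minutes. Avoid cytospinning, which flattens nuclei.
- Fix promptly in 4% formaldehyde for 10 minutes, then leave in 70% ethanol overnight.
- Hybridize at about 125 nM in 10% formamide, 2× SSC and 10% dextran sulfate overnight at 37°C. Wash twice for 30 minutes in 10% formamide, 2× SSC.
- Collect stacks at 0.2 µm steps, deconvolve, fit spot centres and correct chromatic shift with multicolour beads.

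Intronic spots usually sit at their gene, but some RNAs form a compact focus elsewhere, so check each probe set once in your erythroblasts. Image the RNA, then denature, hybridize a BAC for that locus and realign the same nuclei. Spots should consistently adjoin an allele, with offsets small compared with your meeting threshold. If they don't, measure between DNA signals instead. Without this check, report your result as proximity between RNA foci.

Define a meeting beforehand, for example centres within 300 to 400 nm, and show the whole distance distribution too. Labelling one gene in both colours tells you your measurement error. Aim for 300 to 500 cells with both genes active in each of three sorts, and more if meetings are rare.

Compare with a similarly expressed control gene, at a similar genomic separation if your pair shares a chromosome. Match maturation stages carefully, because erythroblast nuclei shrink and chance encounters rise.

This measures proximity only while both genes are transcribing. If you need all alleles regardless of bursting, use 3D DNA FISH with two BACs. If the genes lie within roughly 100 kb, low-input Capture-C on pooled sorts will discriminate contacts better.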